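What does a category conceal? Canada's FRAX calculator, which forecasts broken bones, records earlier fractures as a simple yes or no. People with several old fractures share a box with people who had one, so their extra risk is underestimated.

Likewise, when a real and a rubber hand are brushed together in full view, a wrong-sided rubber hand weakens the feeling of owning both, but barely alters feeling touch on both. Averaging the two ratings can bury the change. In each case, unlike things share one number.

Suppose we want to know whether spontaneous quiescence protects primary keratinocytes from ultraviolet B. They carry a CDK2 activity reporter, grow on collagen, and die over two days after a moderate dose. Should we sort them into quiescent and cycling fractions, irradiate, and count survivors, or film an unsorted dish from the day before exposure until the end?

Sorting produces one figure per fraction, and any mixture within a fraction blunts the contrast. The cycling fraction may be our "yes" box. In an epithelial line, stress sends many cycling cells into quiescence, where they survive better. If half our cycling keratinocytes do likewise, and fare as well as those already resting, a 40-point advantage will read as 20.

That is only a suspicion in keratinocytes, and there is no ready correction factor, so choose filming. Labels assigned before exposure cannot exclude protection. Read CDK2 activity every 12 minutes, including in daughters, and plot survival separately for already quiescent, converting and persistently cycling lineages. If conversion proves rare, two groups will do. Then test p21-knockout cells, confirming that they cannot become quiescent. Protection predicts worse survival after irradiation, beyond any difference in unexposed dishes.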